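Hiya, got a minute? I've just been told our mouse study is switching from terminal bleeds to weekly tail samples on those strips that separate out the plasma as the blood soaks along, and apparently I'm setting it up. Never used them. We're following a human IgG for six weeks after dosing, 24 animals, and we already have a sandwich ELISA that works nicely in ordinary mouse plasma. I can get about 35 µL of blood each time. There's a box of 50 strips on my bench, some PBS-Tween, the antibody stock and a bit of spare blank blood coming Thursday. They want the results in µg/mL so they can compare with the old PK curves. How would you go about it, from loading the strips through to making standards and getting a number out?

I'd load a fixed volume, extract the whole plasma zone, and read it against standards made in blood and dried on the same strips. First, order more strips, ideally from one lot. You need 144 for six weekly bleeds, so about 250 with standards and QCs. Check that they're rated for 35 µL, too.

- Collect into an EDTA capillary or tube and promptly load a volume you can always get, say 30 µL, in one go. Dry flat overnight, then bag with desiccant and freeze at minus 20 °C or colder. Let bags warm before opening.
- Make standards in Thursday's blood, which should be fresh, anticoagulated and unfrozen. Prepare a blank, seven levels spanning your old PK range, and three QCs, keeping the spike below 5% of the volume. Mix gently and load like the samples.
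- Spin the remainder of each standard and measure its plasma in your existing ELISA. Use these as the assigned concentrations. IgG stays in the plasma, so nominal blood concentrations would leave your results nearly twofold low against the old curves.
- Cut at the red boundary and take all the plasma zone. On glass-fiber strips, the first few millimeters past the red cells can be much richer in protein than the rest, so punches can mislead and the cut needs to be the same for samples and standards. Elute in 300 µL of PBS with 0.05% Tween, ideally with 1% BSA, shaking overnight at 4 °C. Spin out the fibers.
- Dilute eluates into the ELISA's range, allowing for elution having already diluted the plasma roughly 20 to 40 fold. Fit a four-parameter curve and correct for any dilution that differs from the standards. That gives plasma-equivalent µg/mL.

Use Thursday as a pilot, aiming for QCs within 20% on accuracy and CV, and store spares to test six-week stability. If the CV is poor and the plasma zone is long enough, try a fixed length starting beyond that rich band, using consecutive sections from a few strips to see where recovery levels off. Take paired strips and liquid plasma at the final bleed to confirm comparability, since hematocrit affects plasma yield.

If the strips perform poorly, spinning the same tail sample in a capillary gives 10 to 15 µL of plasma for your existing assay.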